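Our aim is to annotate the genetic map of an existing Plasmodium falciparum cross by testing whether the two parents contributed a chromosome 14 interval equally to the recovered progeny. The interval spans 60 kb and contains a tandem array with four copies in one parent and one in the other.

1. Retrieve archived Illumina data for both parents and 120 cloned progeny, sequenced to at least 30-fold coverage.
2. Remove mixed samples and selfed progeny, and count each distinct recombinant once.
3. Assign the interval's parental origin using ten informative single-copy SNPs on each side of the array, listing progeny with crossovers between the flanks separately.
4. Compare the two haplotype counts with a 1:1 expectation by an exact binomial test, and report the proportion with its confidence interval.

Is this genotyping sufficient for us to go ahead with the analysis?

The quantity being tested is which parent supplied the interval, so I am checking whether anything about the array could corrupt that assignment. Reads from four copies may pile onto one reference copy and produce odd depth or apparently mixed calls. The outline avoids this by using single-copy SNPs outside the array. Blood-stage parasites are haploid, and with 30-fold coverage and ten informative markers on each side, an occasional miscall or dropout in AT-rich sequence is very unlikely to switch a haplotype.

The array itself could expand or contract during meiosis or culture, so a clone descended from the four-copy parent might now carry two copies or one. That would mislead an assignment based on copy number, but the flanking SNPs would still identify the right parent. A crossover within the interval would give disagreeing flanks, and those progeny are already listed separately. At roughly 10 to 15 kb per centimorgan, I would expect only around one in twenty to fall in that group. A double crossover or short conversion tract could escape notice, but the former should be very rare over 60 kb, and the latter would leave most of the interval's ancestry unchanged.

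Between the mosquito and the sequencer, one recombinant can multiply and be cloned repeatedly, two can share a well, and a parent can fertilize itself. Each would distort the count, and the second step deals with all three. One haplotype might also survive or grow better before cloning. That would matter for a claim about meiotic drive, but the stated aim concerns recovered progeny, so such selection is part of what is being measured.

Filtering will probably leave fewer than 120 independent genotypes. If 80 remained, the confidence interval near an even split would extend about eleven percentage points either way. A modest imbalance could therefore go undetected, which the planned interval will make plain.

I am confident that this genotyping is sufficient for the question and that the exact binomial test suits it. Go ahead as outlined.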